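A shared test condition rewards whichever contestant it happens to suit.

Take the doughnut-shaped activity pattern of the brain's grid cells. Analyse only the busiest moments, and recordings show it better than simulations without oscillations. Sample randomly, and the order reverses, probably because busy moments are reliable in recordings but noisy in those simulations.

Or take lung cells made from stem cells. Grow them with the supporting fibroblasts that tissue-derived cells need, and they lose identity markers, looking like poorer copies than they are. Both times, equal treatment handicaps one side.

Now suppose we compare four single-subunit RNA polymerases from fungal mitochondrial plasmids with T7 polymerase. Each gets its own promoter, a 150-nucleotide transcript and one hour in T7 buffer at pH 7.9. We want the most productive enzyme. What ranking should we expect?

The buffer is our sampling rule, or our fibroblasts: it was chosen for one contestant. Expect it to flatter T7, perhaps enough to make us discard a good fungal enzyme.

Which way should we look? That takes experience. Genome-mined phage polymerases can peak sharply near pH 6.5, so T7 buffer understates them about two- to sixfold, and even pH 7.0 can miss most of the gain. The evidence is thin, and for fungal relatives this is only a suspicion. Settle it in the first screen: run 40 mM MES at pH 6.5 beside HEPES at 7.5, and weigh the purified RNA yields before ranking.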